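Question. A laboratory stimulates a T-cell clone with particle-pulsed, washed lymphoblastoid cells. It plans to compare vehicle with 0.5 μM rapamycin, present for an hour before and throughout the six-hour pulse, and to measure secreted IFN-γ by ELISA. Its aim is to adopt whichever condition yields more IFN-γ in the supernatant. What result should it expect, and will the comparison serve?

Model answer. A drug with wide effects is being applied to cells that help generate the readout. This misleads when the readout stands in for an earlier process, because changes in later steps get credited to that process. Rapamycin is a candidate: although it induces autophagy, treated B-cell lines can evoke less IFN-γ after washing, even with peptide that needs no processing and with normal viability, uptake and MHC-I. A claim about processing would need matched peptide and uptake measurements.

Here, however, IFN-γ yield is itself the objective. Cytokine lost through general suppression is just as lost as cytokine lost through poor processing, so the route cannot change the choice.

The laboratory should expect rapamycin probably to lower the yield, though the evidence is narrow. It should run the paired comparison as planned and adopt the higher-yielding condition.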